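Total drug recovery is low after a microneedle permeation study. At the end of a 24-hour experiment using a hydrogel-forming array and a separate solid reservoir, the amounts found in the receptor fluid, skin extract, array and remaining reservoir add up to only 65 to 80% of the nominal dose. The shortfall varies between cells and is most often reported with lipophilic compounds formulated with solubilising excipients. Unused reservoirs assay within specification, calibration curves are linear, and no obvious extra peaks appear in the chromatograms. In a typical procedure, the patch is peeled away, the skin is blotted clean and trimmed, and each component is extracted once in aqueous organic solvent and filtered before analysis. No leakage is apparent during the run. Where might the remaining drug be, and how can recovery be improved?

The likeliest place is still inside the hydrogel and skin. Lipophilic drug can precipitate as its solubiliser is diluted, and one extraction rarely retrieves it. Mince both, keep the hydrogel swollen, and extract repeatedly with increasingly organic solvent until little more appears.

Next, assay what is normally discarded, including blotting tissue, skin trimmings, backing and solvent rinses of both chambers. Then check adsorption by comparing filtered with centrifuged extract, switching filters or using glass if needed. Include drug withdrawn during sampling in the total.

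To locate the loss quickly, spike each component, leave it for 24 hours and process normally, aiming for 90 to 110% recovery. If a gap persists, test stability, since degradation need not produce visible peaks.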